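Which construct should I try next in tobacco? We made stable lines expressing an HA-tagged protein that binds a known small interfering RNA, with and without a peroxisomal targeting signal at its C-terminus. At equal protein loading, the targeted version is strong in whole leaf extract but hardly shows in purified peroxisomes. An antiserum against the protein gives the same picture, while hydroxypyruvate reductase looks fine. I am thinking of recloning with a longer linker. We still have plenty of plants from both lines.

Look for the RNA before you reclone. An HA-tagged protein can carry cargo into plant peroxisomes efficiently and still be barely detectable there, even with its own antiserum. The band reflects survival and retention as well as entry. Degradation or export might explain this, but neither is proven. The evidence is limited to a couple of proteins in Arabidopsis, so test it in your tobacco.

Purify peroxisomes from both lines side by side, starting with about 20 grams of fresh, never frozen, leaves each. Recover RNA and protein from every preparation. Confirm that both total extracts contain your small RNA and that hydroxypyruvate reductase recovery is comparable. If the RNA appears in peroxisomes only when the signal is present, across biological replicates, you have evidence of import and should keep the construct.

Run separate blots for the fusion and the marker. Give the fusion blot more peroxisomal protein, choosing the amount from a loading series, and report both amounts. If neither RNA nor fusion turns up, import remains unproven. A buried C-terminus is then worth investigating.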